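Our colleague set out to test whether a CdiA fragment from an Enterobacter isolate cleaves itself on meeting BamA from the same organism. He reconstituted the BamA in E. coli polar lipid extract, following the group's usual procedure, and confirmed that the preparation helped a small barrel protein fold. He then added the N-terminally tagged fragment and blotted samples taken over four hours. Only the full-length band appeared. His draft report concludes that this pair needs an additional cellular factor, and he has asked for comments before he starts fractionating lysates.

CdiA cleavage depends on the surrounding lipid as well as the receptor. The protein appears to dock on BamA and insert itself without using BamA's gate, so successful barrel folding does not show that these vesicles suit it. Polar extract also lacks lipopolysaccharide and is a poor imitation of the outer membrane. It can give no cleavage with a perfectly good receptor, so the missing-factor conclusion is premature.

He should repeat the assay in DMPC (14:0 phosphatidylcholine). Saturated C10 and C12 PCs are weaker options, while longer or unsaturated PCs and short-chain PE or PG are likely to fail.

1. Combine 40 µl of sonicated aqueous DMPC at 20 mg/ml with 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, containing 0.03% dodecyl maltoside. Make empty liposomes alongside.
2. Leave on ice for five minutes, add 8 ml of detergent-free buffer, and chill for 30 minutes.
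3. Spin at about 250,000 × g for two hours. Resuspend in 200 µl and sonicate briefly until translucent.
4. Incubate about 2.5 µM reconstituted BamA with 1 µM CdiA freshly diluted from urea, sampling over four hours. Hold at 25 °C, because DMPC melts near 24 °C.
5. Blot for the tag and calculate cleaved/(cleaved + uncleaved).
6. Check that a receptor-binding mutant approaches the empty-liposome level and that a cleavage-site mutant remains intact.
7. If cleavage stays weak, pellet the vesicles and wash with carbonate to assess insertion separately. In a working system, most CdiA is stably associated within half an hour.

Receptor-free cleavage in DMPC should be modest, around a tenth, against roughly 70% or more with BamA. Those expectations come from a single fragment lacking the YP domain and may not hold for his pair. He should therefore compare headgroups and chain lengths, each with and without receptor, before turning to lysates.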